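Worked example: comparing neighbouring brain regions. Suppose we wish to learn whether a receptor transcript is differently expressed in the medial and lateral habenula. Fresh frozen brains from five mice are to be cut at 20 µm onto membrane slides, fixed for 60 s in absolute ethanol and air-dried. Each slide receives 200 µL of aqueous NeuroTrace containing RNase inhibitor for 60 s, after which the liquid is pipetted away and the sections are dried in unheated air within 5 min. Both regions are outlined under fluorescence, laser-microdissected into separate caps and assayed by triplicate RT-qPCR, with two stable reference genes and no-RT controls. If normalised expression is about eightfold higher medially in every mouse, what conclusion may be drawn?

My first question is whether the RNA stays put, since ethanol precipitates it without crosslinking and the stain rewets the tissue. A free transcript diffusing at roughly 10 µm²/s could travel about 50 µm in a minute, or a little over 100 µm if the section stayed wet throughout drying. The habenular subdivisions are a few hundred micrometres across, so some blurring at the border is possible. However, most transcripts should remain trapped among precipitated proteins. A section also occupies only about 1 µL against 200 µL of stain, so RNA that escapes during staining is mostly diluted and pipetted away.

Could the remainder create an eightfold difference? It would have to accumulate selectively on the medial side, relative to both reference transcripts, in every mouse. Passive mixing would instead bring the two regions closer together.

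I also wonder about RNases reactivating in water. They get at most about six minutes, with inhibitor present, and short qPCR amplicons tolerate partial degradation. Eightfold is about three cycles, requiring nearly 90% of the lateral target to disappear beyond any loss of the references. I find that implausible for adjacent regions under the same drop.

I would conclude that the transcript is enriched in the medial habenula, by about eightfold relative to the reference genes, given clean no-RT controls. Any slight mixing would make that an underestimate. This is a regional mRNA difference, which could reflect more expressing cells or more transcript per cell, and need not mean eightfold more receptor protein.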